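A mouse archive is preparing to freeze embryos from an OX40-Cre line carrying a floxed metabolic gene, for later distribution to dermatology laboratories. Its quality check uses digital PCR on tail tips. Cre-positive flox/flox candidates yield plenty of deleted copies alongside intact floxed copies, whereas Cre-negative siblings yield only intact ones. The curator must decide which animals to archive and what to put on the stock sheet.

Let e be the epidermal share of biopsy DNA and r its deleted fraction. Neglecting T cells, the measured deleted fraction is approximately e × r without any inherited deletion. Because OX40-Cre recombines extensively in healthy epidermis and follicles, both terms should be substantial, although r has not been quantified. Inheriting one deleted allele would instead make half the copies deleted even in B cells, so sort and test those before rejecting animals. Label the stock a presumed T cell and keratinocyte knockout, whose skin studies require marrow or T cell transfer into Cre-negative hosts.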